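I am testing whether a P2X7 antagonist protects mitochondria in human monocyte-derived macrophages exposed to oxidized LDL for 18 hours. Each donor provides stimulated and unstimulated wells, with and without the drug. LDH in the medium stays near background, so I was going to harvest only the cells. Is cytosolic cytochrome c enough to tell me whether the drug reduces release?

It could mislead you. Amyloid-treated microglia appear to load cytochrome c into shed microvesicles through P2X7. If macrophages do likewise, your drug could trap it in the cytosol, masking protection.

Divide mitochondrial cytochrome c by a stable marker such as VDAC to get m. Calculate L = 100 × (1 − m_stimulated/m_unstimulated) separately with and without drug, then compare within donors.

Export is unproven here, so check despite the low LDH. Clear the medium at 800 × g, pellet vesicles at 10,000 × g, and blot their cytochrome c. Call L net depletion unless cytosolic and vesicular gains explain it.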